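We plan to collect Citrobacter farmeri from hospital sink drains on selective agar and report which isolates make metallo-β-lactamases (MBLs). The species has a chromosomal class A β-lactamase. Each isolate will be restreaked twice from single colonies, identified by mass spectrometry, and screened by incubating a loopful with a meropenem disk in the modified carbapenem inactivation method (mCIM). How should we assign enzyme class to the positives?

Best answer: Mixed cultures are the usual worry with drains, but two rounds of purification should deal with that.

Think instead about using a mass of live cells as your enzyme preparation. Slight activity adds up at that density, and an additive can abolish the signal by disabling the cells without touching the enzyme.

The obvious follow-up, adding EDTA (the eCIM), could therefore overcount MBLs. Citrobacter sedlakii with only its class A serine enzyme, SED-1, can be positive in both tests, possibly because EDTA plus meropenem suppresses the bacteria. The evidence is thin even there, so for your species this is a suspicion to check.

Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR before assigning a class. If you use the eCIM, accept it where resistance and genotype agree. For the rest, repeat the mCIM with imipenem and imipenem-relebactam disks, including known serine and MBL producers. Relebactam should leave the MBL control unchanged, and recovery of your isolate's zone would support a serine enzyme. Sequence anything unresolved. Don't drop an eCIM positive on susceptibility and negative PCR alone, because true MBL producers can show both. Finish the inhibitor tests or sequencing first.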